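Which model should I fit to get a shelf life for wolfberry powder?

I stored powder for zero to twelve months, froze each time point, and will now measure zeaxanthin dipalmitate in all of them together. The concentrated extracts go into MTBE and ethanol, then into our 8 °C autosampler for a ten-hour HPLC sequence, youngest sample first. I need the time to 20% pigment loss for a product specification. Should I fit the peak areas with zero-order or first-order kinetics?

A peak area reflects only the pigment still dissolved at injection, and zeaxanthin dipalmitate can drop out of a cold extract despite the MTBE, probably as crystals. Losses can be around a tenth per hour, depending on concentration, solvent, and matrix. Your oldest powders will wait longest, so either model would count tray losses as aging and give too short a shelf life.

Run the sequence with the autosampler at 20 °C. For protection from oxygen, extract with 0.1–0.2% butylated hydroxytoluene, keep the residues dry at −20 °C, and dissolve them just before loading. Shuffle the order too, although shuffling alone would merely turn the false trend into scatter among low results.

Verify the conditions first by injecting your richest extract every hour for ten hours. Fit area against tray time, and take 100 × slope / intercept as the percent drift per hour. If the diester still falls and free xanthophylls do not, dilute and retest.

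With drift removed, fit both content and its natural logarithm against months, and inspect the residuals. If first order fits, your shelf life is −ln(0.8)/k, where k is minus the slope of the logarithmic fit.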